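A clinical geneticist might reasonably expect any variant that wrecks splicing to earn at least a modest score from prediction software. Some harmful changes at branchpoints, positions required for removing introns, score nothing at all. The reason is unknown, but a shortlist based on scores leaves them untested.

Structural modellers face a comparable gap. FTMap rates a pocket by how many clusters of simulated small molecules gather there. Real regulatory pockets in G protein-coupled receptors often miss the conventional threshold, probably because rival sites take a share. In either field, failing a test built for ordinary cases says little about an unusual one.

**Worked case**

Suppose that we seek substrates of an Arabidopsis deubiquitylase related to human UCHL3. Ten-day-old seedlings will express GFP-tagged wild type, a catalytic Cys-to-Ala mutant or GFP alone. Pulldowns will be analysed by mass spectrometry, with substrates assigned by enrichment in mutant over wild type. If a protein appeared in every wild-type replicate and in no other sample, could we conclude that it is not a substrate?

The exclusion would rest entirely on one property, never shown to be universal among true cases. Errors from such a rule fall on whichever class lacks the property. Mutant enrichment stands in for the software score, and this protein may be the counterpart of a harmful variant scoring zero. Rejecting all such proteins could understate the enzyme's range.

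There is a specific reason for doubt. Human UCHL3 binds Ku80 and deubiquitylates it in vitro, yet its Cys-to-Ala mutant loses the interaction, probably because free ubiquitin lodges in the active site. For the plant enzyme this is only a suspicion, but the conclusion would be unsafe.

Score wild type against GFP as a separate discovery comparison, and keep this protein as a candidate. Blot both pulldowns for ubiquitin: strong mutant-specific bands at 8–17 kDa would suggest plugging and raise its priority. To test catalysis, purify the ubiquitylated protein, wash with 1 M NaCl to remove partners, and compare its ubiquitin signal after incubation with recombinant enzyme or tag alone.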